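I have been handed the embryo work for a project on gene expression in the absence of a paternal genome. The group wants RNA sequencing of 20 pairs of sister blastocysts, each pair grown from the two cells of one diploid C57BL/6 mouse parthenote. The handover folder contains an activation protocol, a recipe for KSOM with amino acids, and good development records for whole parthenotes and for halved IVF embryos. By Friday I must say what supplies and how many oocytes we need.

Neither set of records describes what I will be growing. Halved parthenotes can mostly fail in KSOM(aa) even when both of those groups make blastocysts, so borrowing either rate could leave me far short. Surviving the split won't tell me much either.

I'll order SAGE 1-Step as my starting medium, plus Global as a second commercial single-step human IVF medium. Each gets about 25 split parthenotes from the same activations, with whole parthenotes alongside. After 72 hours I'll score every pair as two, one or no blastocysts. If only the halves struggle, I'll change medium before doubting my hands.

Then I can request 20/(a × s × q × r) oocytes, where a is the diploid 2-cell fraction, s is pair survival after splitting, q is the fraction giving two blastocysts, and r is pair recovery through library preparation. I'll use the lower confidence bound for q.

The problem is known from just one laboratory, and not in this strain, so I need my own figure. Friday's request will cover only the pilot.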